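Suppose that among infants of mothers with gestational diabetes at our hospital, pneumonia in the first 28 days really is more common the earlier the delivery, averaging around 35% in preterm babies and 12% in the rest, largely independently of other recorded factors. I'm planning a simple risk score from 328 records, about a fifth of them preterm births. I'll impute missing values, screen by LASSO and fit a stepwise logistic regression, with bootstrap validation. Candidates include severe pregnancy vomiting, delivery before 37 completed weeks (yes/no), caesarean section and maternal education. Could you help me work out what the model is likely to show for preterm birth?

I picture a baby born at 30 weeks, with immature lungs, little maternal antibody and perhaps days on a ventilator, beside one born at 36 weeks who feeds and goes home. Both count as preterm, so I wonder whether the yes/no coding loses the effect. It hides the gradient, but the 35% and 12% already average over those different experiences, so that contrast survives.

Could selection drop it? I expect about 23 cases among 66 preterm infants and 31 among the other 262. That gives an odds ratio near 4, roughly four standard errors from no effect on the log scale. With only 54 events, weak predictors will come and go, but this one would have to lose about half its log odds ratio to become marginal. Caesarean section could share some signal, but the independence you describe makes that much loss unlikely.

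I expect preterm birth to survive both LASSO and stepwise selection as a strong predictor, with an adjusted odds ratio around 4 (a risk ratio near 3), a 95% interval of roughly 2 to 7.5, and retention in most bootstrap samples. The score will understate risk for the earliest babies and overstate it somewhat for those near 37 weeks.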